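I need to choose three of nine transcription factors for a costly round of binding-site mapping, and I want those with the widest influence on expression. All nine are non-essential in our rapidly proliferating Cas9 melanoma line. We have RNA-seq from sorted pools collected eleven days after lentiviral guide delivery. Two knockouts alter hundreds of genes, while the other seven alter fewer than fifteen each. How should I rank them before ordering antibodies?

Hold the order until you have earlier expression data. Your seven quiet factors could include broad regulators whose responses faded within a week as knockouts were outcompeted or compensated. Neither sorting nor non-essential status prevents this.

Repeat all nine at day 4, using three guides each and same-day controls. Rank them by the number of genes changing consistently across guides, checking that knockout levels are comparable. Until then, mark the seven as undetermined. Such fading may not occur in every line, so compare the new results with day 11 to check yours.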